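In surface plasmon resonance (SPR) with singly His-tagged Fabs on anti-His chips, some Fab-antigen pairs produce a signal that turns downward during association. This happens at high antigen concentrations and is most pronounced with small peptides. The downturn survives double referencing, so it is unsafe to assume that subtraction leaves curves suitable for a global 1:1 fit. That model cannot describe a falling association signal.

A workable approach, at the cost of some data, is to fit the phases separately:

1. Run a two-fold antigen dilution series in duplicate and double-reference it.
2. Cut each association curve before any downturn and fit y = Beq × (1 − exp(−kobs × t)), where Beq is the plateau response.
3. Plot kobs against antigen concentration and take the slope as kon.
4. Fit dissociation separately for koff. Keep the decay constrained to zero ordinarily, but allow a free offset when the artifact shifts the final baseline, as can happen with a peptide.
5. Calculate KD = koff/kon. For kinetics too fast to fit, obtain KD by fitting the pre-downturn plateaus against concentration with a one-site model.

This approach gives reproducible values, although some bias may remain.

One possible explanation for the downturn is that antigen binding releases some Fab from the chip. SPR follows surface mass, so losing 1% of a 50 kDa Fab would cancel 25% of a 2 kDa peptide's maximum signal. Another possibility is slow antigen binding to the reference surface, causing over-subtraction that trimming would hide. Either way, antigen-free blanks cannot remove an antigen-dependent effect, even when loaded with Fab.

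To check a troublesome series, compare the unsubtracted active and reference traces at the highest antigen concentration with a Fab-loaded buffer blank. Antigen accumulating on the reference calls for a better reference or buffer, whereas an active trace that falls faster than the blank during injection makes Fab loss likely, so confirm important values with a more stable attachment.

The downturn occurs with human Fabs binding peptides or small proteins on anti-His CM5 chips in a Biacore T200 at 25 °C. It spares some pairs and low antigen concentrations. Ni-NTA capture, very large antigens, and double tagging or other attachment of affected Fabs are untested, so inspect those curves without presuming either outcome.

By default, inspect the highest concentrations before fitting, exclude any downturn, and fit association and dissociation separately.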